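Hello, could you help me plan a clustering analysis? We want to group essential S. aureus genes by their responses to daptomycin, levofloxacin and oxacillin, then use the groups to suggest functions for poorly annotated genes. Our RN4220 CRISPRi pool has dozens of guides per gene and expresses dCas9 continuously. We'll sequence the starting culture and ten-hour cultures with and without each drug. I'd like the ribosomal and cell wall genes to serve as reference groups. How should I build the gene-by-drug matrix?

Secure your ribosomal reference group first. Many of its strong, coding-strand guides will disappear with or without drug. Their ratios would be noise or zeros, so genes could cluster merely because they dropped out.

1. Tabulate starting, untreated and treated counts by strand.

2. Fill the main matrix with median coding-strand log2(drug/untreated) values, centered on intergenic guides. Many cell wall genes will retain enough reads for this.

3. Where coding-strand guides have under 10 reads in both arms, mark the entry missing and score template-strand guides in a second, labeled matrix. These partial knockdowns persist, and many ribosomal ones gain under several bactericidal drugs, so keep them out of your null.

4. Keep each drug's column distinct. A knockdown can protect against one and sensitize to another, and you shouldn't assume the ribosomal gain extends to oxacillin, a β-lactam.

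5. Unequal pool doublings could also group slow growers. Check positive shifts in one or two strains by colony counts with and without drug, against a non-targeting control.

Cluster the two matrices separately, and leave genes with flat template-strand profiles unassigned.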